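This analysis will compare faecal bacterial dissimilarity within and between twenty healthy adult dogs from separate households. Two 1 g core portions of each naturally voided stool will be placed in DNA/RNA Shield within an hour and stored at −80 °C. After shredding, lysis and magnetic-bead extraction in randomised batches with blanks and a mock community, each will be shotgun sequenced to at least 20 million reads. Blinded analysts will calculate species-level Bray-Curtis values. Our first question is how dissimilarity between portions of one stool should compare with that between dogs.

I start with what Bray-Curtis actually responds to here, which is the share of classified DNA assigned to each species. Abundant species dominate it, so trace reagent contamination and sampling noise at 20 million reads should contribute little in material as rich in bacteria as stool. If dogs had no individual communities, portions from different dogs would look about as alike as portions from the same stool.

Could the chemistry create or hide a difference? Shield and the subsequent lysis may recover some groups better than others, so another product could give somewhat different proportions. But every portion gets the same treatment, and a shared bias cannot give identical communities separate identities. To erase the contrast, it would have to remove most of the abundant species that distinguish dogs, which is implausible and should show in the mock community. I would expect it to shift the exact values while leaving their order intact.

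I also wonder about patchiness, since stool is imperfectly mixed and two cores can differ. To change the answer, sites centimetres apart would have to differ as much as animals with separate diets, homes and colonisation histories. A gram averages over an enormous number of cells and many small patches, and using cores with prompt stabilisation limits surface effects and later growth. An occasional pair may be less alike, but I would not expect that across twenty dogs.

I therefore expect dissimilarity between portions of one stool to be much lower than that between dogs. As rough estimates, I would anticipate 0.05 to 0.2 within a stool and 0.4 to 0.8 between dogs, with nearly every portion having its partner as its nearest neighbour. That would show that one core represents its stool well enough to distinguish these dogs on the day sampled, and the design can proceed as written.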